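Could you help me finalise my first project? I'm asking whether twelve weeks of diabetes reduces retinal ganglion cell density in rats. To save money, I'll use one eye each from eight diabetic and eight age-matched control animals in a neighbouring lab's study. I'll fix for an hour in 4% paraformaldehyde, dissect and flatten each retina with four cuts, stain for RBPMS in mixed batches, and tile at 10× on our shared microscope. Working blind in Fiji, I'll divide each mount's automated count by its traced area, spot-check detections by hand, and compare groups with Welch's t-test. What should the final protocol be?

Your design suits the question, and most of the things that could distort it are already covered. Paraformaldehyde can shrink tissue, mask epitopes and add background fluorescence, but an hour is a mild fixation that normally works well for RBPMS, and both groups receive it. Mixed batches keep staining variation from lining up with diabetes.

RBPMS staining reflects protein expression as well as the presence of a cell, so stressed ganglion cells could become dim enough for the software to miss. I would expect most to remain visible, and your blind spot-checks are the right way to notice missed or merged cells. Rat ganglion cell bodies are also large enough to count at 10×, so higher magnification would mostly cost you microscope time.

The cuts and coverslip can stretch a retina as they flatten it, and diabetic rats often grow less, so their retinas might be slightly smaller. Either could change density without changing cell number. A smaller mount could also mean that some retina was left behind, so it is worth asking which part would go missing. The edge is most exposed during dissection, and it holds the fewest cells per square millimetre. Trimming it raises average density while lowering the total count, so neither number is safe. Uneven trimming would add noise, and if it happened more in the diabetic eyes it could mask the loss you are looking for.

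Your final protocol should therefore compare the same territory in every animal. Mark the superior pole at dissection, then stain and tile as planned. Before unblinding, align the images on the optic disc and keep only the distances and quadrants preserved in every retina, leaving out the gaps at the cuts. Calculate one density per rat there and use Welch's test, giving the confidence interval. Record each mount's area and inspect its margins to help distinguish torn tissue from a smaller eye. Your result will not cover the excluded periphery.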